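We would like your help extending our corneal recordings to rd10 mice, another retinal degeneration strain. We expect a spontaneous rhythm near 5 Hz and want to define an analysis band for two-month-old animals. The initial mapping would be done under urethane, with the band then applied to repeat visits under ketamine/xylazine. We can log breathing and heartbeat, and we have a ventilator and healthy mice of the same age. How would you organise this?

Compare both anaesthetics before fixing the band. In adult rd1 mice, switching from urethane to ketamine/xylazine moves the corneal peak from about 7-8 Hz to 10-15 Hz and widens it roughly fivefold. A similar shift would push your rhythm out of its band. Don't assume one, though, because rd10 rhythms under urethane are no slower than in isolated retina.

Record a few two-month-old rd10 mice and a healthy control under each regimen in darkness, averaging five-second spectra. Reject peaks that track breathing or heartbeat, and treat those also seen in controls as nonspecific.

Breathing can mask a 5 Hz rhythm. For the terminal recordings, give intraperitoneal urethane (1.6 g/kg) and establish surgical anaesthesia and ventilation on 100% oxygen before giving pancuronium (0.4 mg/kg). Monitor heart rate and gas exchange, adding anaesthetic at any sign of arousal. Slow ventilation gradually from 120 to 60 breaths per minute to move the artefact to 1 Hz.

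If the spectra agree, map under the more stable anaesthetic. If they differ, keep the datasets apart and define your band under ketamine/xylazine.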